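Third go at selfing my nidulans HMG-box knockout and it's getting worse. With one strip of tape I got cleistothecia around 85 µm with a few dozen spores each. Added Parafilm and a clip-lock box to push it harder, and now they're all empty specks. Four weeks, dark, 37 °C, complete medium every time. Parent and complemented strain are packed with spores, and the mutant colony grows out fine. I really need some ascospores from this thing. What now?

Go the other way and use deep plates left unsealed. Your mutant got worse as the seal got tighter, and it resembles an hmbB deletion, which seems to need only moderate oxygen restriction. Depth matters too, because that mutant also fruits poorly on ordinary unsealed plates.

Drop the tape, Parafilm and box. Pour 40 to 45 ml of complete medium per 9 cm dish and point inoculate from your original stock, with the complemented strain alongside. Include single-tape and ordinary-depth unsealed plates, since HMG-box mutants differ and this won't rescue an hmbA deletion. Keep them dark at 37 °C, with a tray of water nearby. Also try supplemented 1% glucose minimal medium, which often gives better fruiting, and a second set at 30 °C in case the defect is worse when warm.

Search the colony perimeter for a few cleistothecia around 200 µm, and crush and plate some at two, three and four weeks. In hmbB mutants, spores become abundant at four to six weeks, but viability starts low and is essentially gone by six. Harvest by four if you need them alive, and plate 100,000 or more, pooling as needed.

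If you still have the single-tape plates, harvest them today. Fifty cleistothecia could give you over a thousand ascospores, though possibly none viable. Roll them clean on 4% water agar to remove conidia, crush them together in 100 µl of 0.05% Tween 80 and plate it all if you need colonies.

Should every condition stay poor, the gene is probably needed for normal ascospore production. Cross to a fertile strain with a different colour and complementary marker, then identify knockout progeny by PCR. If the spores must come from a selfing, scale up the best condition and pool them.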